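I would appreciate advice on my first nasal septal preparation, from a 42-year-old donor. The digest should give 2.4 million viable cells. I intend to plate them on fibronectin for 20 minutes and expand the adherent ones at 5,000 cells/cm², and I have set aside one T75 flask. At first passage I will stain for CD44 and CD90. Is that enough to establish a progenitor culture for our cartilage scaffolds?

Have five T75 flasks ready for the adherent cells alone. Roughly half of fresh septal cells can stick, many more than progenitor staining or articular experience would lead you to expect.

1. Plan on 0.55 × 2.4 million, or about 1.3 million cells. A donor at 70% would give nearly 1.7 million, needing about 340 cm².
2. Put aside some digest before plating, and pool the supernatant and washes afterwards. Subtract the pooled count from the number plated, and confirm by microscopy, since lost cells look like attached ones in that sum.
3. Grow adherent, nonadherent and unsorted cells in parallel. Expect similar expansion and high CD44 and CD90 in each, so your staining cannot establish enrichment.
4. At equal passage, compare three-dimensional matrix, collagens I and II, and three-lineage differentiation. Adherent cells have not outperformed unsorted cells on matrix, while evidence on collagen and on nonadherent cell multipotency points both ways.

This may not hold in your hands, as results elsewhere are mixed, so repeat it with further donors. Unsorted cells are a sensible choice for scaffolds. For progenitors, add low-density cloning and test sustained proliferation.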